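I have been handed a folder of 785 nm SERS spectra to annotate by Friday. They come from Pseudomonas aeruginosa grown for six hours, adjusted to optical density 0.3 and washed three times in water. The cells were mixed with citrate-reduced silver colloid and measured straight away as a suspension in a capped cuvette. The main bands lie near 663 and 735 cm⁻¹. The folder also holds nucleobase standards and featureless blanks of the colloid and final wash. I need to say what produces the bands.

My first thought is purines, but is there any reason to distrust that with this species? There would be if the cells had been dried with the silver. Drying appears to release what they held at harvest, so pyocyanin can dominate a late exponential sample however well it was washed. Broth colour would not warn me, since the pigment's share of such a spectrum follows its own schedule.

These samples, though, went into a capped cuvette and were read wet. They never passed through the damaging step, and mixing with colloid alone is not expected to empty the cells. The clean final wash also argues against leftover medium. I have no reason to commission a growth series or drying controls for this job.

I will annotate them in the ordinary way. I will subtract the baseline, overlay the standards and check that the whole pattern agrees. If it does, I will label 663 cm⁻¹ as guanine-related and 735 cm⁻¹ as adenine-related, and report a purine-dominated spectrum of a wet suspension.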